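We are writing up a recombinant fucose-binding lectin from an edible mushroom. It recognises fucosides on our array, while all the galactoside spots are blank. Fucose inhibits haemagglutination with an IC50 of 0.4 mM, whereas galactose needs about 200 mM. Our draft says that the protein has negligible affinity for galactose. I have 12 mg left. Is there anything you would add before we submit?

I would spend some of that protein on calorimetry with the free sugars. Galactose might sit in its own pocket with the anomeric hydroxyl facing inward. It would then fail on the array, where that position is tethered, and compete poorly for red cells, even with an affinity matching that of fucose.

First, titrate fucose and galactose separately into roughly 50 µM lectin, using twenty 2 µL additions of 20–50 mM sugar in identical buffer. Correct with sugar-into-buffer runs, and aim to end severalfold above Kd. If n[protein]/Kd is below about 1, fix the stoichiometry n at several plausible values and check that Kd holds steady.

Next, divide the galactose Kd by the fucose Kd and compare that with your IC50 ratio of 500. Agreement within a few fold fits weak binding at shared sites. A much smaller Kd ratio suggests separate sites. Test that by repeating the galactose titration with saturating fucose in both cell and syringe, where independent binding should survive.

If galactose gives no heat, try a second temperature. Should you submit now, say only that immobilised galactosides were not bound, free galactose competed poorly, and its affinity remains undetermined.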